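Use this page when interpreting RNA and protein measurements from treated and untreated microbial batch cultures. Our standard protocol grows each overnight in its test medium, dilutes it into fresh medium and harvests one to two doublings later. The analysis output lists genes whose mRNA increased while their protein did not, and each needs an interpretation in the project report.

1. Divide starting density by harvest density, because that fraction of biomass is inherited.

2. Assay the listed proteins in both inocula, even with matched media and no stationary-phase signature. Metabolites in untreated overnights can induce the treatment's targets more strongly than in treated overnights, leaving controls with protein that conceals induction.

3. Harvest again after roughly eight exponential doublings, since dilution should uncover a concealed difference. A persisting gap favors post-transcriptional regulation.

4. Meanwhile, report the transcript induction and doubling count, calling carryover plausible but unconfirmed.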